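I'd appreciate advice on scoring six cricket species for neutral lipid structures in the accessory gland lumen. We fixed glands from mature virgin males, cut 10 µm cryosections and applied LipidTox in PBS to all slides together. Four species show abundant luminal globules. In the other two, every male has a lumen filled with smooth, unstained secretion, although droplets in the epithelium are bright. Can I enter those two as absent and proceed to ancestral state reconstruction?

Yes, enter them as absent. A dark lumen is ambiguous when a gland is stained intact, because the wall can keep dye out in one species while admitting it in another. You applied dye to cryosections, where the secretion lies exposed at the cut face. There was no wall to cross, so puncturing more glands would add nothing.

Your other observations support the ordinary reading. Secretion is still on the slides, it contains no visible globules, and the four positive species show that such structures survive your processing and take up the stain.

Score all six species by the same criteria and at the same imaging settings, then run the reconstruction with four present and two absent. Report uncertainty in the ancestral states, as you would for any small tree. In the methods, state that staining followed sectioning, and give the numbers of males and sections examined.

Describe the two negatives as having no detectable neutral lipid structures in the lumen. Their secretion could still contain polar or finely dispersed lipid.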